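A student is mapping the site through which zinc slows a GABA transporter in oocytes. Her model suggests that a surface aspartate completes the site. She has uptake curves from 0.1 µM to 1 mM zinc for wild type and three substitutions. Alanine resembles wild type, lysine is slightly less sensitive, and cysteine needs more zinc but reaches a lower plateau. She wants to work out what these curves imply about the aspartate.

Start with what generates a curve. Suppose a fraction f of uptake is inhibited with midpoint K1, and the remainder with a weaker midpoint K2. Adding the surviving activities gives uptake relative to the zinc-free control:

v/v0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2).

K1 reflects both binding and the transport cycle, so it is not a binding constant. The fraction f reflects what bound zinc does. Fit and report both, using a mutant lacking an essential ligand to identify background inhibition.

Now suppose the aspartate never touches zinc. Lysine could still raise K1 through distant repulsion. Cysteine could change K1 and f by making a new contact. Alanine would probably do nothing. Her entire pattern can therefore arise without native coordination.

If the aspartate does bind zinc, alanine should usually weaken inhibition, although some sites tolerate the loss. Alanine thus discriminates best, and its silence puts the contact in doubt.

It follows that she should question the model, mutate other candidates and seek a zinc-bound structure. Evidence across labs is mixed, so use those checks to test this reasoning on any new protein.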